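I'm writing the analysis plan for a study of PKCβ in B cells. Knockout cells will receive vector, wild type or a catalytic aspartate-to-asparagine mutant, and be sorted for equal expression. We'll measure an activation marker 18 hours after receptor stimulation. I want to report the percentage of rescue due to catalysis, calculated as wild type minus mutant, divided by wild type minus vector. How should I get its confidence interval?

Before choosing an interval, look at your numerator, which assigns everything one alteration does to one function. Functions often rely on common parts and fail together. For instance, deleting a bacterial gene for the iron-gathering compound pyoverdine can also eliminate a separate antimicrobial activity, possibly through shared machinery, so pyoverdine is credited with inhibition it hardly causes.

Your numerator could likewise contain lost scaffolding as well as lost catalysis. The percentage would then be too high, and no interval would reveal it.

The related PKCα shows why one mutant isn't enough. Its asparagine mutant, D463N, is primed but binds ATP over 1,000-fold more weakly than wild type, and can lack cellular effects that equally inactive D463H reproduces or exaggerates. The evidence across labs is mixed, and for PKCβ this is a suspicion to test. Add a second inactive substitution, measure each protein's ATP affinity by titration, and compare turnover after activation. Choose your main mutant by its resemblance to wild type, without presuming that histidine wins. Then bootstrap over independent experiments, separately for each mutant. If the estimates disagree, report both as rescue defects, and don't call either the percentage due to catalysis.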